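To steer floating droplets, chemists feed acid and base into opposite sides of a shallow well, switching a surfactant on and off. Vortices appear, apparently driven by surface tension. But leave out a surfactant ingredient and they still form, possibly through buoyancy. Delivering something can have effects of its own.

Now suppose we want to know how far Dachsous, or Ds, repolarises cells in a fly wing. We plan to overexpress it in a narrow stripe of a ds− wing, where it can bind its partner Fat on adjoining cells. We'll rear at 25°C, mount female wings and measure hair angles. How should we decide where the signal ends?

Notice that supplying the signal also means intervening heavily in one place. Whenever you compare that with doing nothing, every side effect gets counted as signal. Our overexpressing stripe is the inlet, binding to Fat is the surfactant, and turned hairs are the vortices. We might report a range that's too long.

In larvae, distant cells can change polarity even without Fat, when this signalling is impossible. The reason is unknown, and in the wing it's only a suspicion, so let's test it. Keep the feed running, as it were, by driving the identical transgene in wings lacking Fat. Unlike omitting a chemical, changing mutants can change the starting pattern, so give each mutant its own driver-only baseline. Score blind, and calculate the shift from baseline at each distance. True signalling should give a larger shift in ds− wings, and you should count outward only while that excess holds.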